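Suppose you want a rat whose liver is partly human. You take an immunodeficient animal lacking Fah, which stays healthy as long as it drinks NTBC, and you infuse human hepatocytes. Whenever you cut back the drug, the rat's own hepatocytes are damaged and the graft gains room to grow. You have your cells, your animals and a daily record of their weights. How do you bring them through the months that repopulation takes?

A hasty attempt would conclude that rats cannot survive repopulation, when their rescue simply came late. Weight does not reliably reflect their liver injury, so waiting for it to fall is dangerous. Even a reduced dose kills within weeks if uninterrupted. Fix the dates beforehand: starting a week before transplantation, alternate seven days at 0.2 mg/L NTBC with four at 5 mg/L. Stretch injury to nine days and you may lose half. Rescue sick animals early, but never delay for healthy-looking ones. The evidence is limited, so calibrate in your own untransplanted rats first.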